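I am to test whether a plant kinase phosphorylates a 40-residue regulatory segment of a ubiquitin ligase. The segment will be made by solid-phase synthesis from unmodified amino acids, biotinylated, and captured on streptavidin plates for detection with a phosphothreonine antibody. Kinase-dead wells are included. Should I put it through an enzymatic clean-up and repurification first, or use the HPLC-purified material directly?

Most people would worry about so short a substrate washing away, but the biotin anchors it. I'm more interested in whether my starting material could already bear the mark I intend to add, since that would lift the baseline and shrink the response. A ligase purified from E. coli can do so, probably because host kinases reach it first. For such protein I'd compare as-purified, phosphatase-treated and rephosphorylated samples.

That requires an encounter with a kinase, though, and this segment will be built chemically without ever entering a cell. Its threonines start free, so pretreatment would only cost material. I'll use it directly, incubate with ATP and active or dead kinase for an hour at 30°C, wash, and compare the signals.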